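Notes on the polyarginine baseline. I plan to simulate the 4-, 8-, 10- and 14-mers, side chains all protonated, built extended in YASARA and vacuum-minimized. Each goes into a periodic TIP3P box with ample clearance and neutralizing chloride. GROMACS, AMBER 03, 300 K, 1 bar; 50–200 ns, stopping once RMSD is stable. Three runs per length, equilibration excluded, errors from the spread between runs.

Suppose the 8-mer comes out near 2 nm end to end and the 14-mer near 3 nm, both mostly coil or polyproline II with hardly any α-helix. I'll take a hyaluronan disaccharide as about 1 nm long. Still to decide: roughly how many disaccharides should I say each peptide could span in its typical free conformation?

Let's first ask whether these lengths merely remember the starting structure. At roughly 0.35 nm per residue, fully extended chains would be about 2.8 and 4.9 nm long, so ours have contracted substantially. Local backbone rearrangements take picoseconds to nanoseconds, giving us many transitions per run. Helix formation can be slower, and stable RMSD alone doesn't prove convergence. But to change our answer, we would need a dominant helix that all three runs missed. These short chains carry a charge on every side chain, and AMBER 03 tends to favor helices, so that is unlikely. Coil and polyproline II are what we would expect.

Next, are we comparing like with like? The peptide value is a straight end-to-end distance, while 1 nm per disaccharide is measured along the sugar chain. That would matter if hyaluronan curled appreciably over this distance. Its persistence length is roughly 4 nm or more, however, so over two or three disaccharides the mismatch is around a tenth or less, which disappears in rounding.

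We also have only neutralizing chloride, whereas a real solution may contain added salt. That error doesn't cancel, because our hyaluronan ruler is fixed. Extra screening could shorten the peptides somewhat, but losing a whole disaccharide would take a contraction of a third to a half, which is implausible at ordinary salt concentrations for chains this short and bulky.

So we can say that the 8-mer spans about two disaccharides and the 14-mer about three. Rough scaling gives about one for the 4-mer and two to three for the 10-mer, to be replaced by their simulated values. These are typical free backbone spans, and side-chain reach or stretching on binding could give a somewhat different contact footprint.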